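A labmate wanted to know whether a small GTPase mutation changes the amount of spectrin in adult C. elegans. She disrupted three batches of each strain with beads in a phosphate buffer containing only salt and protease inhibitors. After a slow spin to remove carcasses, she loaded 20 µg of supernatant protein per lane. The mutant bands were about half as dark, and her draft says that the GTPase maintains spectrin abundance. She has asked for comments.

The draft's claim goes beyond the material on the gel. With no detergent present, membrane-bound spectrin can settle with the carcasses, even at 1,000 rpm. A genotype difference in settling could account for the whole effect, and three batches would all share that error.

She should first boil about 100 adults of each strain in 60 µl of lysis and sample buffer containing SDS, and run about 25 worms' worth uncleared. Those lanes decide whether abundance changes.

She should then repeat the bead preparation, saving some input and the pellet. Each pellet must be resuspended to match its supernatant's volume and loaded at equal volume, since 20 µg of each would misrepresent the split. With P and S as their signals, P + S should recover the input, and P/(P + S) is the sedimented share.

If that share increases without a fall in the total, the conclusion becomes redistribution. She should then verify comparable bead disruption and image spectrin against a membrane marker, because pelleting alone does not establish correct localization.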